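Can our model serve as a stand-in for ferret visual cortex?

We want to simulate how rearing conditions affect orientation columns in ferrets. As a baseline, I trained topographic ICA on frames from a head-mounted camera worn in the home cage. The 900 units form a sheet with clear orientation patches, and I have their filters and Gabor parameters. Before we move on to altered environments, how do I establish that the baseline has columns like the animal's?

Find out whether the patches still exist when each unit is placed where it looks in the image. In a ferret, moving across the cortex moves receptive fields smoothly through visual space. A model sheet can represent that cortex only if it does the same. Topographic ICA keeps position orderly only over short distances, so separate patches with conflicting orientations can pile onto one image location. Good coverage is no reassurance, since a scrambled map covers everything very well.

First discard fits with a mean absolute error greater than 12.5% of the filter's range. Then make an unsmoothed scatter plot of the fitted centers, using a color wheel for orientation modulo 180°. Rest your verdict on this plot, and keep the sheet as a companion panel.

To quantify it, sort the units into four equal orientation ranges, then repeat with five and six. For a group of M units, divide the image region into B equal bins, with B about M, and let p be the fraction of the group's centers in each. Compute D = Σ p log(pB) over occupied bins. Rank it against D from 10,000 draws of M uniformly random points in that region.

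A middling rank gives no evidence of columns. A rank in the bottom 5% says that similar orientations are unusually evenly dispersed, which also counts against your baseline. A high rank could merely reflect crowding of all the centers, so compare it with orientations shuffled over unchanged positions. Also plant artificial domains, matching your unit count and field size and adding realistic scatter, to make sure the test can find them.

Standard topographic ICA will probably fail, and changing patch size or pooling is unlikely to rescue it. However, the evidence comes from a single image collection, without the same test on animal recordings, so run it on your footage. Compare column spacing with ferret data only if the model passes.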